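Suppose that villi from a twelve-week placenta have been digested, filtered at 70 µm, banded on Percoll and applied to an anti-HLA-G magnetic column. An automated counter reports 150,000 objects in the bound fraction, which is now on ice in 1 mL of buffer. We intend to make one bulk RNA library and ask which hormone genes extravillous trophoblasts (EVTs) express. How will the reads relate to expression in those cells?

A library samples RNA, so each object contributes according to its RNA content. The tube can hold both mononucleated EVTs and fragments torn from the syncytiotrophoblast. These fragments are weakly HLA-G positive and can persist through filtration, the gradient and selection.

Let a fraction p of N objects be fragments. If an EVT holds m units of RNA and a fragment holds rm, their totals are N(1 − p)m and Nprm. The syncytial share is therefore

f = pr/(pr + 1 − p).

Fragments have about 5–15 nuclei, suggesting r = 10 as an illustrative assumption. With p = 0.03, nearly a quarter of the RNA would be syncytial, and its hormone transcripts would be credited to EVTs.

Rearranging gives p = f/[r(1 − f) + f], so holding f below 5% requires p below about 0.005. The chance of seeing no fragments in n objects is (1 − p)ⁿ. Setting this to 0.05 gives n ≈ 3/p, or 600 objects.

Repeating the selection may recapture fragments, but their diameter of roughly 25–80 µm offers another way to lower p.

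1. Image a Hoechst-stained aliquot alongside bright field, and record sizes and nuclear counts for several hundred objects. Typical values of p are poorly known, so estimate it for each digest.
2. Disperse the suspension in a dish and pipette away the large multinucleated bodies under the microscope, retaining some as a reference. If they are too numerous, trial a mesh near 20 µm and verify purity and EVT recovery.
3. Confirm zero fragments in 600 objects, and set aside cells for HLA-G and hCGβ staining.
4. Centrifuge at 300 × g for 5 minutes at 4°C, wash with 1 mL of cold PBS, centrifuge again, aspirate and lyse immediately.

The library should show abundant HLA-G and MMP2 and far less CGB than the reference. CSH1 and some PSG transcripts can remain because EVTs also express them.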